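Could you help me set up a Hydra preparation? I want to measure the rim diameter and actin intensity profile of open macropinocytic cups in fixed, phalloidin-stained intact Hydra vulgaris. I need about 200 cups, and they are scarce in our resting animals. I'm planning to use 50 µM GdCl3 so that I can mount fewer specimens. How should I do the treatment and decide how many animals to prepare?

Go ahead with the gadolinium. It causes a planning problem when people use the extra cups to predict extra vesicles, because in intact Hydra cups can rise markedly without a detectable rise in vesicles labeled by a short pH-sensitive dextran pulse. Your measurements are made on the open cups themselves, so the structure being enriched is the one you need.

1. Keep the animals intact. In amputated columns threaded on a filament, cups are already frequent and this dose gives no clear increase, so counts from those would be the wrong baseline.

2. Incubate a small first batch in Hydra medium containing 50 µM GdCl3 for 15 minutes. Keep a few animals in medium alone to confirm the enrichment in your hands.

3. Relax the animals briefly in 2% urethane and fix them promptly by your usual phalloidin-compatible method. Urethane is cytotoxic, so keep the exposure short and consistent.

4. Wash, permeabilize, stain with fluorescent phalloidin and mount. Support the coverslip so that it does not squash the structures you want to measure.

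5. Collect confocal stacks from the same body region in each animal. Hold the settings constant and avoid saturation, which would flatten your intensity profiles.

6. Decide what makes a cup measurable, such as a complete rim within the stack, and count qualifying cups per treated animal.

7. Divide 200 by that average and round up. If you get 25 usable cups per animal, for example, you need eight animals, plus spares for mounting losses. Spread them over independent batches.

8. Measure diameters and profiles, recording which animal each cup came from, and describe them as cups from gadolinium-treated Hydra.

You don't need a dextran assay for this question. Use the 15-minute treatment and set your animal numbers from the treated cup count.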